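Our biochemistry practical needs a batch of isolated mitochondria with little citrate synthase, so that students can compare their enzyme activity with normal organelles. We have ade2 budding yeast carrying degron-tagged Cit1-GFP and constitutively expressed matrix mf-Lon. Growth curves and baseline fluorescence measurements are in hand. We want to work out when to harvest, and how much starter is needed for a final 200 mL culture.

1. **Begin with what sets the signal.** Target concentration P follows a simple balance, dP/dt = s − (μ + b + k)P. Here s is supply, μ is dilution by growth, b is ordinary turnover and k is removal by mf-Lon.

2. **Compare with protease-free cells.** With equal supply and growth, the steady-state ratio is R = (μ + b)/(μ + b + k). Useful depletion therefore requires k to be large relative to μ + b.

3. **Identify when that holds.** Constitutive expression suggests that any harvest would do. In ade2 yeast, however, R stays near 1 until adenine becomes limiting and growth slows, even with the ADH1 promoter. A routine exponential culture would yield mitochondria still full of enzyme. The balance does not explain this dependence, whose mechanism is unknown.

4. **Build biomass first.** Use synthetic complete medium with 2% glucose and 50 mg/L adenine, which holds degradation off. Grow at 30°C to OD600 1.2–1.5 and retain an uninduced sample.

5. **Calculate the volume.** The final density should be about OD600 3, so starter volume = 200 mL × 3 / starter OD600. At 1.5, you need 400 mL.

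6. **Withdraw adenine.** This is the decisive step. Wash the cells and suspend them in 200 mL of medium containing 0–2 mg/L adenine and 1% glucose.

7. **Allow time for removal.** Loss should emerge after 2–3 hours, which puts harvest at roughly 4 hours. That timing rests largely on reporter imaging in W303, so examine your fusion every hour.

8. **Choose the denominator.** Mitochondrial GFP that escapes degradation brightens during induction. Estimate R by dividing background-corrected fluorescence by that of protease-free cells shifted simultaneously, and check a degron-free strain too.

9. **Verify the material.** Isolate mitochondria once R has fallen, and confirm Cit1 loss by blotting. Prepare the comparison organelles from identically shifted protease-only cells, so that both batches share the effects of starvation and protease expression.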